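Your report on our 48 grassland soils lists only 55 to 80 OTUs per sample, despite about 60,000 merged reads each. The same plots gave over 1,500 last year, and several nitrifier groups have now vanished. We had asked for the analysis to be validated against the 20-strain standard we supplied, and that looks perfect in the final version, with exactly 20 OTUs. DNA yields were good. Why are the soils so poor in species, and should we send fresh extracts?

Please don't send fresh extracts yet. Most likely, we filtered too aggressively when tuning the analysis to give exactly 20 OTUs in your standard. Its strains are abundant and survive cutoffs that remove rare soil organisms, including nitrifiers, so please set the reported richness aside.

Using the existing reads, we will:

1. Check where OTUs were lost, particularly at abundance cutoffs or any step matching reads to the standard's reference sequences.
2. Reprocess both years together at equal depth with mild filtering, judged on the soils too, accepting a few spurious OTUs in the standard. If it stays several-fold too rich, we will check for chimeras and contamination and change pipeline.
3. Confirm that the nitrifiers return and send a corrected report.

If diversity is low even before filtering, we will investigate library preparation and may then need more DNA. Meanwhile, please send last year's raw reads if we do not already have them.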